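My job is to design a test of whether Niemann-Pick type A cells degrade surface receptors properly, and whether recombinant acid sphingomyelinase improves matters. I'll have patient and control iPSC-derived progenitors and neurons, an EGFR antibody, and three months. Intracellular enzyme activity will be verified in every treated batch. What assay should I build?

Failed enzyme uptake is the obvious fear, but the activity checks will catch that. What bothers me is generalizing from whichever receptor I pick. If a cell has several entrances, something admitted through one can be destroyed on time while material using another piles up.

With EGFR alone, I might declare these cells normal and dismiss a useful enzyme. Mucopolysaccharidosis VII offers a thinly supported warning: its neurons can clear EGFR but retain the receptor CAR, probably because CAR uses lipid rafts. Enzyme fixes that, and progenitors are unaffected. I can only suspect something similar here.

To find out, I'll track both receptors in control, patient and treated neurons. Separate wells will get EGF or, for CAR, recombinant canine adenovirus type 2 fiber knob, at 200 ng/mL for 15 minutes at 4°C, then ligand-free medium at 37°C. I'll begin with blots spanning 24 hours for EGFR and 2 hours for CAR, adjusting until controls show clear loss. Each receptor will get its own verdict on defect and rescue.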